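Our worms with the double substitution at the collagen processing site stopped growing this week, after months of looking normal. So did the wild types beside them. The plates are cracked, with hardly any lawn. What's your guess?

My guess is that they're starving on dried-out plates. With the wild types stalled too, the mutation is unlikely to be responsible.

Chunk both strains onto fresh NGM with a good OP50 lawn, or rinse them off with M9 if the agar is brittle. At 20°C, arrested larvae and dauers should give adults in two to three days. Check the incubator with a separate thermometer, since overheating could explain both the cracking and the stall, and keep plates boxed away from the fan.

If the new lawns are thin, restart OP50 from a fresh colony. If nothing recovers within five days, thaw your frozen stocks. Allow three well-fed generations before scoring phenotypes, because starvation effects can carry over.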